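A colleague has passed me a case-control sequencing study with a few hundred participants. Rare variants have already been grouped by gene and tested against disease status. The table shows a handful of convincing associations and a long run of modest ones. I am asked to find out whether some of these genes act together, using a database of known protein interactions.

I should think of HotNet2 as a sieve, since it mostly returns a connected subset of whatever I heat. Strict significance would starve it, whereas 50 or 100 genes could yield more noise than signal. Local FDR inflections would give me an unreliable boundary.

My rule will be to admit network genes whose Benjamini–Hochberg FDR is under 0.5. Should that leave me short of 20, which I expect, I will admit the 20 highest-ranked network genes instead. Admitted genes receive −log p, and the remainder stay at zero.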